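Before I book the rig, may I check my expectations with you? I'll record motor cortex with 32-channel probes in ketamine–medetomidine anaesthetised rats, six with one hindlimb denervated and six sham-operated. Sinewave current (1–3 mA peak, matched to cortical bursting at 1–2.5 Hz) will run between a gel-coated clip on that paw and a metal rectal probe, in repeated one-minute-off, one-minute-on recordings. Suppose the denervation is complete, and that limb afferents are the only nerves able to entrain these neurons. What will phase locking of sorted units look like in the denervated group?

With the limb afferents gone, the remaining route would be current reaching the cortex directly. That needs a field of very roughly 1 V/m in the brain. Your current flows between paw and rectum, though, so it stays almost entirely in the leg and pelvis. The head lies far outside that path and should see a field orders of magnitude weaker. Since you're matching the bursting frequency, units can look somewhat locked even to an imaginary sinewave, which your off minutes will capture. So I expect phase locking in the denervated rats to stay at its off-period level during stimulation, with any stimulus-driven increase confined to the shams.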